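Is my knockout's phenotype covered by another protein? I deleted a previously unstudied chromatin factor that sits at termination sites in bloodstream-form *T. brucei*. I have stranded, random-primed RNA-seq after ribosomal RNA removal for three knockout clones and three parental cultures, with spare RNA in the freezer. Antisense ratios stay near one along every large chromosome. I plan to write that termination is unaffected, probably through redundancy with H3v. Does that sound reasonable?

You have only tested one of the two RNA fractions that matter. Your preparation detects widespread increases like those after H4v loss, but barely registers the peaks near termination sites that poly(A) selection reveals after base J loss.

The likely reason is its 10- to 100-fold higher antisense baseline. When a fraction f rises k-fold, the total changes by 1 + f(k − 1). A sixfold rise in 1% of the antisense would give just 1.05-fold, however deeply you sequenced.

Thaw all six RNAs and prepare stranded oligo(dT)-selected libraries, including J-null RNA as a positive control if you can get it. For both preparations, count each strand in 5 kb windows at 1 kb steps, scale to reads per million mapped reads, and divide knockout by parent. Confirm stable sense coverage, then score boundary peaks and whole-unit increases separately.

If both fractions are flat, report no detectable antisense change in either. If only poly(A) antisense rises, you have a phenotype, although distinguishing readthrough from altered processing or stability requires nascent RNA measurements.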